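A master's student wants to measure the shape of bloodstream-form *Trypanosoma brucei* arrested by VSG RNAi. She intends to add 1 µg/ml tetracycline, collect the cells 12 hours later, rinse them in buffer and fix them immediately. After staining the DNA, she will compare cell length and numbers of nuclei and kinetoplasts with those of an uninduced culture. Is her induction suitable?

**1. When would this much tetracycline be a concern?**

It would matter if she washed living cells to see whether they recover. The dose is some 500 times what a sensitive VSG line needs, and inducer left after washing might prolong RNAi and make a temporary arrest seem final. For that question, she could titrate doxycycline around 300 pg/ml, choose the lowest fully arresting dose and verify that washing ends induction.

**2. Does her buffer rinse create the same difficulty?**

No. The rinse only prepares the cells for immediate fixation. They spend their whole treatment in inducer and are never asked to grow again, so any tetracycline left on the sample has no bearing on her measurements. She needs a dependable, complete arrest at harvest, which the routine dose supplies.

**3. What should she do?**

A titration would add days of work without changing the comparison. She should induce with 1 µg/ml tetracycline as planned, fix the induced and uninduced cultures side by side, and score them in the same way.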